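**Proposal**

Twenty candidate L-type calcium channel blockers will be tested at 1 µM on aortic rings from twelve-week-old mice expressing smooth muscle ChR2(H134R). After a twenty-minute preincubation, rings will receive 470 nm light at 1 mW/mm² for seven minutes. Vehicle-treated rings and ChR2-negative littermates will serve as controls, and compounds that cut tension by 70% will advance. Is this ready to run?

**Review**

The screen targets a single step but scores only the finished product. If another mechanism can take over that step, the product keeps appearing and the intended mechanism gets the credit. Protein chemists see this in certain bacteria built to incorporate phosphoserine, which go on making full-length protein by slipping in ordinary amino acids.

In your rings, the product is tension and the takeover is probably by calcium flowing through ChR2. At the proposed intensity, expect even a perfect blocker to remove only about half the force, although the figure will vary with line and rig. Every candidate could miss your cutoff, and the littermates would give no warning, since they lack the opsin.

The plan therefore needs one revision. As light brightens, contraction approaches its maximum despite L-type block, and the cells become more alkaline. Add a pilot measuring tension across 0.01–7 mW/mm², with and without 1 µM nifedipine, concentrating the points below 0.2. Take the highest intensity with 95% block as the upper limit, and check intracellular pH before exceeding 0.1 mW/mm². Then screen fresh rings beneath that limit, probably at about 0.05 mW/mm².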